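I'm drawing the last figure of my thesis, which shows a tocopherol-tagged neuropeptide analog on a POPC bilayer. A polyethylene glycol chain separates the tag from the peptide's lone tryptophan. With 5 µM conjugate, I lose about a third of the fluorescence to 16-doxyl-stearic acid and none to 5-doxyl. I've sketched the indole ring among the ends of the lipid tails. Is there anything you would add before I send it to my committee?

Measure acrylamide quenching with and without vesicles before placing that ring. Plot I₀/I, the unquenched-to-quenched intensity ratio, against acrylamide concentration. If vesicles preserve most of the slope and cause no blue shift, draw tryptophan at the headgroups, provided a di-8-ANEPPS titration confirms that the conjugate binds. Keep your sketch only if strong protection accompanies bluer emission.

Your present result gives no depth. Buried residues normally feel both probes, and 16-doxyl probably snorkels upward to quench surface ones. That explanation remains inferred, so make sure your 5-doxyl actually entered the vesicles.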